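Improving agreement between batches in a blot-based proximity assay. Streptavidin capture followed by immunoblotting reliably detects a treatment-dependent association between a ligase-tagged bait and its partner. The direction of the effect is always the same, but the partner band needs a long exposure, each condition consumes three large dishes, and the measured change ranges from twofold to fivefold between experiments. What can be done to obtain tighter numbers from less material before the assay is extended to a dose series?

The scatter probably comes from measuring a band near the detection limit, so improve recovery and detection first.

- Wash out or desalt free biotin, then titrate beads until the unbound fraction loses its ladder.
- Elute at 95°C in about 25 µl of sample buffer with 2 mM biotin, and load it all.
- Optimize the partner antibody and use a high-sensitivity substrate with unsaturated digital imaging.
- Use a stable line, fixing confluence and labeling time.
- Normalize to captured bait, provided treatment leaves it unchanged, and check partner levels in the input.

If the band stays faint, the partner may accept biotin poorly despite being close. Try moving the ligase onto it and blotting for the original bait.

Test a twofold lysate dilution series to find the smallest input in the linear range. Then run each complete dose series on one gel with a pooled reference sample, in three independent experiments.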